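A sludge test is meant to tell us how much of a polymer microbes consume. It counts all carbon that leaves solution as eaten. But carbon can leave uneaten, probably as fragments stuck to sludge or glass.

Likewise, chemists estimate polymer grafted onto cellulose by precipitating the cellulose and taking its infrared spectrum. Loose crosslinked particles come down too, and count as grafts. Both methods credit one process with the work of two.

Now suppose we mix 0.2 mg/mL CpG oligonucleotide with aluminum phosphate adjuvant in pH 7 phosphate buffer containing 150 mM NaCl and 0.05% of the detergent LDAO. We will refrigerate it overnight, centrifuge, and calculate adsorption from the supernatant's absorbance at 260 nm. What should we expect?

We are measuring a disappearance, so every exit from solution will be scored as binding. CpG is our missing carbon, and our pellet, like the cellulose, can collect unattached material. This negatively charged adjuvant should bind little CpG, yet we might see 10–40% apparently bound.

Suspect the detergent first. At 0.05%, LDAO can remove free CpG, apparently by precipitation, even from clear saline at pH 7. Laboratories differ on this, so check yours. An aluminum-free control in the same buffer can lose CpG too. Take aluminum-free tubes with and without LDAO through the whole procedure, and calculate adsorption only if their recoveries agree. Otherwise, reduce or remove the detergent and test again.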